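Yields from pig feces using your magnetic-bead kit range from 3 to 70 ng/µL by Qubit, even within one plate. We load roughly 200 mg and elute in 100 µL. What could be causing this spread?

My best bet is uneven input and lysis, with 200 mg overloading some wells. Pig feces vary enough in water and fiber to give a severalfold spread, but over 20-fold suggests processing losses too, unless you're mixing piglets or diarrheic animals with healthy adults.

In order of likelihood, I'd check these:

1. The input varies or is too high. Watery samples contain little biomass, while dry, fibrous ones soak up buffer and carry over material that interferes with binding. Homogenize each specimen and weigh about 100 mg, or pellet watery ones first.
2. Lysis is uneven. Disperse the feces fully in buffer and leave headspace for beating. On a plate mill, try two five-minute rounds at 25 to 30 Hz, reversing the plate between them.
3. Debris is clumping the magnetic beads, or beads are being lost. Spin lysates for ten minutes at 4,000 g or more, transfer a fixed volume of clear supernatant, and keep the bead stock mixed while dispensing. Let the beads collect fully before removing liquid.
4. Elution is incomplete. Dry only until the beads lose their shine, then resuspend thoroughly and shake at 55 to 60°C for five to ten minutes.
5. The readings are off. Reread a few high and low eluates, mixed and free of beads, with fresh standards. On the high-sensitivity assay, 2 µL of your strongest extracts exceeds or approaches the upper limit, so dilute those.

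First map the yields onto the plate. Row, column or edge patterns point to dispensing, beating or the magnet. Then extract one well-mixed slurry in eight scattered wells, alongside three low and three high yielders at 50, 100 and 200 mg. Replicates differing more than about twofold implicate processing. Equal or better yield from less material means overload, while yield that tracks mass means real sample differences.

If those differences are real, just normalize, since 3 ng/µL is enough for most qPCR and 16S work. For more concentrated DNA, elute in 50 µL.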